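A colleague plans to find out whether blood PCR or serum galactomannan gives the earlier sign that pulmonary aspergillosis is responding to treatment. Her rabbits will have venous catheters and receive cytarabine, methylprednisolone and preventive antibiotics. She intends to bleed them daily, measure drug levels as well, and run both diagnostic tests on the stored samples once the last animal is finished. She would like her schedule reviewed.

The galactomannan testing starts too late. In this model, certain rabbits read above 3 before infection and never move, leaving no response to time. Up to roughly a third can be affected, although that figure rests on informal observation. The signal is likely spurious and its origin is unresolved, so she should assay at delivery and once preparation is complete. Values above 3 disqualify, and lower positives need repeating. A rabbit identified after infection contributes drug levels but no galactomannan data. Approve the schedule once inoculation waits for a known negative result.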